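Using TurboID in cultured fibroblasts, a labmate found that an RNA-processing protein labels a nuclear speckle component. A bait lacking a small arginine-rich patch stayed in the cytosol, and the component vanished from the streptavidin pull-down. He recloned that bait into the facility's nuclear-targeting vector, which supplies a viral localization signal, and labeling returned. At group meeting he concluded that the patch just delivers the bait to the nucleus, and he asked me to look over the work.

His conclusion goes further than the labeling allows. The vector contributes its own positively charged peptide, which might recruit the speckle component in place of the missing patch, regardless of where it is fused. The pull-down would look the same either way. Such replacement is only a proposed mechanism, and the concern rests on limited co-IP evidence, so he should test his own bait.

I recommended first checking that the patch fits a classical monopartite signal. If so, its core has three basic positions that importin grips, the first, second and fourth, and a more permissive third. He should build two full-length baits altered solely at the third, one with alanine and one with a subtler change, in a vector with no targeting signal. Once microscopy shows that they are nuclear, he can run them with the intact and deleted baits, checking expression and self-biotinylation.

A nuclear, active bait that stops labeling the component implicates the patch in association, though not necessarily in direct contact. Continued labeling means only that those particular replacements are tolerated.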